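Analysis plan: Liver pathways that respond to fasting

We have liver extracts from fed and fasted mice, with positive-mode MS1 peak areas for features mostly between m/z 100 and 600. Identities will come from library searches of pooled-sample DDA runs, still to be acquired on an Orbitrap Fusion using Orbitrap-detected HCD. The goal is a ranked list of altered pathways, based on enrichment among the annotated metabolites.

The usual approach records fragments from m/z 50, as on a Q Exactive, but a Fusion poorly detects those beyond about five times the first mass. Metabolites above roughly 250 would be harder to annotate, biasing the ranking toward pathways of small molecules.

We will therefore acquire the main identification runs from m/z 85, giving useful coverage to approximately 425. A supplementary injection from 50, restricted to precursors below 250, will supply small amino acid fragments. Where essential fragments lie well above 425, we will test a start at one fifth of their m/z.

Because support for this ratio is limited and varies between laboratories, the analyst will first run valine, AMP and riboflavin from 50, 70, 85 and 100 at constant collision energy and filling settings. The lowest start preserving the absolute intensities of the required heavy ions will become final. Energy tuning will follow.

Enrichment will proceed only after head-to-tail library comparisons over shared mass ranges have been reviewed separately for precursors above and below 250.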